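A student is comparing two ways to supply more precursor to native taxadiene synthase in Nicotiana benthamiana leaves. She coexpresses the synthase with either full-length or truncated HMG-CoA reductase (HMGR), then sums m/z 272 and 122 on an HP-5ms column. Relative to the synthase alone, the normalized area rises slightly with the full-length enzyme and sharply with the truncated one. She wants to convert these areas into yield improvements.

The booster and the synthase work in different compartments. HMGR feeds the cytosolic mevalonate pathway, whereas the synthase draws mainly on the plastid MEP pathway, so a large gain needs explaining.

HMGR, especially when truncated, raises a host compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Write the merged area as A = T + H, where T comes from taxadiene and H from that compound. The measured fold change is then (T₁ + H₁)/(T₀ + H₀), which can be large even when T₁ equals T₀. Replication and normalization leave H in the sum.

Two observations reveal H. Omitting the synthase sets T to zero, so she should express each booster alone. The host compound also gives distinguishing ions at 218, 203, 175 and 147, which she should trace in full scans.

Subtracting the booster-only area would assume that the synthase leaves H unchanged. Instead, she should adjust the chromatography until mixed synthase-only and booster-only extracts give two peaks, confirm taxadiene's spectrum, and calculate T₁/T₀. Without separation, that ratio remains undetermined.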